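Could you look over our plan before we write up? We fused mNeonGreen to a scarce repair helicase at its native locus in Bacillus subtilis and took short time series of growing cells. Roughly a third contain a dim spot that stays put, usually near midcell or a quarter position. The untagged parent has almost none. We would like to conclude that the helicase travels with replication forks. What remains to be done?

Your only negative control contains no fluorescent protein, so it tests just autofluorescence and noise. Weakly expressed free fluorophore can give apparently immobile spots in around 30% of cells, which could explain your whole signal. Their positions help little, because midcell and quarter-cell windows cover much of the nucleoid.

First, delete the helicase coding sequence from the fusion, keeping mNeonGreen under the same transcription and translation signals. Check that brightness and growth are comparable. Score both strains identically in independent experiments, separating stable from transient spots. The fusion must beat this control by more than replicate scatter.

Next, image washed stationary-phase cells in salts, confirming that they are not growing. An excess that survives without replication leaves fork binding unresolved.

Finally, image tagged replisome subunits of known copy number to find the fewest copies you can distinguish from background. If the helicase shows no excess, report binding as undetected at that limit.

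This background is documented mainly in E. coli, and labs disagree about it, so let your own control establish its size.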